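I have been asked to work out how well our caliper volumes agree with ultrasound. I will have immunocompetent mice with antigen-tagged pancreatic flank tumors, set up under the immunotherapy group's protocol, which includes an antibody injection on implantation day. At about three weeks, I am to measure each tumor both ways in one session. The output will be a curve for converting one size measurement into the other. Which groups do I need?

Both readings come from the same lump on the same day, so every tumor serves as its own comparison.

That matters because the implantation antibody may well be anti-CD8, given to help the grafts take. If I were scoring cures, I would worry about it. In some models, a short immune blockade at implantation stops radiation plus anti-CTLA4 from curing tumors later. That has not been established for treatment three weeks after anti-CD8, but I would still want undepleted treated mice and CD103 staining of tumor-specific CD8 cells.

Here, though, I am drawing no conclusion about immunity or treatment. Whatever a tumor's immune history, the calipers and the probe are measuring the same mass. Extra undepleted animals and a flow panel would add nothing to that comparison.

What I need is a good spread of sizes within our humane limits, repeat readings, and ultrasound outlines drawn without seeing the caliper values. I will use the mice as supplied, plot the paired differences against their means, and fit the conversion curve.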